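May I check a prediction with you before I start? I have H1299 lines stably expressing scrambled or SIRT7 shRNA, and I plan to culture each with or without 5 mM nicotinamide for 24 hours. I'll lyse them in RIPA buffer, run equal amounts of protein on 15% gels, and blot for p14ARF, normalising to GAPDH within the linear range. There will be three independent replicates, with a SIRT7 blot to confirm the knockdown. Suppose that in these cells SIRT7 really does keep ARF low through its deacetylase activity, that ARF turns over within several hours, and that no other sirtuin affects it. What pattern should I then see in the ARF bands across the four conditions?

A cell placed in 5 mM nicotinamide takes it up rapidly, and SIRT7 soon encounters an inhibitor of its catalytic cycle. Some nicotinamide is salvaged into NAD+, raising the possibility that inhibition is weak or fades. However, sirtuins are generally inhibited at roughly tens to hundreds of micromolar, and the medium is a large reservoir. The cells would have to consume most of it to escape, which is unlikely within a day. Higher NAD+ offers little relief because inhibition is largely noncompetitive.

With SIRT7 inhibited, ARF accumulates. Turnover within several hours allows it to approach its new level by 24 hours, and a brief cold wash before lysis is too short to reverse that. Knockdown cells have already reached this state, although they retain some SIRT7 that nicotinamide can inhibit.

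The expected pattern is therefore a weak ARF band in untreated scrambled cells and stronger, broadly similar bands in treated scrambled cells, untreated knockdown cells and treated knockdown cells. Nicotinamide should produce a clear rise in the scrambled line and little further rise after knockdown, with any small increment reflecting residual SIRT7.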